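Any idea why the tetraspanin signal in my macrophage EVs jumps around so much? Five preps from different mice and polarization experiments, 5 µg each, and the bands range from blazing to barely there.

My best bet is that 5 µg contains very different amounts of vesicles in each prep. In order, I'd consider these causes:

1. Purity varies. Serum proteins and dead cell debris can dominate the protein assay. Rinse cells well, collect for a fixed 24 hours in serum-free or EV-depleted medium, and preclear at 2,000 and 10,000 × g. Then add a PBS wash spin or size exclusion.

2. The biology varies. Polarization and maturity can change both vesicle release and tetraspanin content. Split each mouse's cells across all conditions, keeping density and harvest day constant.

3. The blot varies. Many tetraspanin antibodies need nonreducing conditions, so omit DTT and mercaptoethanol if yours does, heat samples identically at 70 °C for 10 minutes, and avoid repeated thawing.

To tell these apart, run all five on one gel with a cell lysate control, stain with Ponceau, and probe for your tetraspanin, syntenin or TSG101, and calnexin. Weak lanes with heavy albumin near 66 kDa or strong calnexin indicate contamination. Steady syntenin with tetraspanin tracking polarization suggests biology. If the differences disappear, it was the blotting.

If it stays erratic, load by particle count or equal producing cell numbers, and compare CD9, CD63 and CD81. Keep aliquots of one good prep as a reference for every gel.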